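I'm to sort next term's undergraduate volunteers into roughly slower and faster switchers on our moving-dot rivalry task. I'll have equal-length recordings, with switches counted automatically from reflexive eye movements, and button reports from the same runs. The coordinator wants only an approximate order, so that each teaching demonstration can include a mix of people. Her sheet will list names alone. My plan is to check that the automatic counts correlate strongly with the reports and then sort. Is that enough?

What could a strong correlation hide? At least one detector based on optokinetic nystagmus gives slow switchers too many switches and fast switchers too few, even with a correlation near 0.9. People end up looking more alike than they are.

That would matter if I had to say how far apart two groups were. I would then plot detected rates against reports and known replay reversals in each group, with the identity line. Only a shared flattened line against each reference would let me call the gap a probable underestimate. With different or unmeasured errors it could be off in either direction, and I'd need another measure.

But the coordinator is getting names in approximate order. Pulling both ends of a scale toward the middle doesn't itself change who comes before whom. Scatter can shuffle people, and correlation is sensitive to scatter, so it is the relevant check for this job.

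First, I'll count the reported switches, including only changes from one exclusive percept to the other. A mixed spell followed by a return to the same direction doesn't count.

Second, I'll run the detector on everyone with the same settings. The recordings are equally long, so counts will give the same order as rates.

Third, I'll correlate the two sets of counts across volunteers.

Fourth, provided the correlation is strong, I'll sort by automatic count and split the list into slower and faster halves. Close neighbours may trade places, which is fine for arranging demonstrations.

Nobody will use the distances between people, so I have no reason to add replay sessions. I'll correlate, sort and send her the names as planned.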